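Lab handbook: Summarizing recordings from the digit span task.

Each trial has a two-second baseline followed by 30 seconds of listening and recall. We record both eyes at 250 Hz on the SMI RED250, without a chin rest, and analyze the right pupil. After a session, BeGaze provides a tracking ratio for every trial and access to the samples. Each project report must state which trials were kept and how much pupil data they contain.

1. Use the tracking ratio only to discard obvious failures. It does not penalize blinks, which SMI apparently allows to last indefinitely, so an excellent score can hide the loss of a third of a trial.

2. Export raw timestamps, diameters and event labels for each eye, because one eye can drop out alone.

3. Count right-eye samples with a positive diameter and no blink label before interpolation conceals the gaps. Divide by 250 for measured seconds, then by full trial duration for coverage.

4. Reject trials with a blink over 5,000 ms, since real blinks take a few hundred milliseconds. Inspect coverage too, because short gaps add up.

5. Require 200 valid baseline samples and no baseline blink over 500 ms, because a faulty baseline shifts every corrected value.

6. Remove 100 ms on both sides of blinks, where the eyelid distorts readings, finish cleaning, and recount usable seconds.

7. Report median and minimum measured and usable seconds, with exclusions per rule. These thresholds are practical choices, so review them against your own distributions.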